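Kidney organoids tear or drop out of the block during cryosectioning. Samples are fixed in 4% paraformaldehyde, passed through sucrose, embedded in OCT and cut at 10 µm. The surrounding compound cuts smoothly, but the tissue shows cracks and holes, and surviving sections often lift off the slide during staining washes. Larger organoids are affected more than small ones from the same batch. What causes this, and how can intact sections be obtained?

The likeliest cause is incomplete cryoprotection, made worse by slow freezing. Sucrose and cold both take longer to reach the centre of a large organoid, so ice crystals leave holes and fragile tissue that grips the slide poorly. A film of sucrose around the organoid can also stop it bonding to the OCT.

For the next batch:

1. Fix for 30 to 60 minutes at room temperature, or 2 hours for organoids over a millimetre, then wash in PBS.
2. Use 15% sucrose until they sink, then 30% at 4 °C for 24 to 48 hours. Allow at least a night even if they sink sooner.
3. Rock in equal parts 30% sucrose and OCT for 2 hours. Wick off the liquid, swirl through fresh OCT, and leave in the mould for 30 minutes.
4. Freeze in isopentane chilled with dry ice, using a small mould. Avoid direct liquid nitrogen, which can crack blocks.
5. Equilibrate in the cryostat for 30 minutes, then cut slowly with a fresh blade at about minus 20 °C. Go colder if the tissue smears and warmer if it shatters.
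6. Collect on positively charged slides and dry for an hour or two. Wash gently with the slides lying flat, and avoid boiling antigen retrieval if possible.

To identify the main fault, examine a section before any washes. Spongy holes indicate ice damage, a clean gap around the organoid indicates poor bonding, and parallel cracks suggest a cold block or loose blade. Central debris with condensed nuclei on DAPI suggests a necrotic core, which calls for smaller organoids or earlier harvesting.

Existing blocks may cut better at 14 to 16 µm, although ice damage is permanent. If organoids still drop out, embed in 7.5% gelatin with 10% sucrose, infiltrating for an hour at 37 °C and setting at 4 °C before freezing. Agarose followed by paraffin is the fallback if your antibodies tolerate it.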